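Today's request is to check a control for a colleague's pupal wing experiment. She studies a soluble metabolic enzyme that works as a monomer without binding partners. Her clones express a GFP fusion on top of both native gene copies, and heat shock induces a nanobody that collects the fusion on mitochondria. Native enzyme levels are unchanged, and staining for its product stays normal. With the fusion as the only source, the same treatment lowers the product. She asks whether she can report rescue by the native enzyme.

When would I distrust an untagged copy? The worry arises with scaffolds such as Dishevelled, whose tagged and untagged molecules sit together in multivalent junctional complexes. Suddenly pulling out one pool can upset the whole assembly, briefly freeing partners and disturbing neighboring cells through contacts that span the junction. A normal blot would not reassure me there, and I would want immediate samples and a profile across the clone border.

Her enzyme works alone as a soluble monomer. Capturing a tagged molecule gives the nanobody no hold on an untagged one, and there is no shared assembly to collapse or to pass a disturbance next door. Ordinary genetic reasoning applies.

She also has the comparison that matters, since the treatment lowers product when the fusion is the sole supply and leaves it normal when native enzyme is available. I will compare the groups wing by wing with the routine heat-only and uninduced controls, and tell her to report it as rescue. Her design needs no extra time course or distance mapping.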